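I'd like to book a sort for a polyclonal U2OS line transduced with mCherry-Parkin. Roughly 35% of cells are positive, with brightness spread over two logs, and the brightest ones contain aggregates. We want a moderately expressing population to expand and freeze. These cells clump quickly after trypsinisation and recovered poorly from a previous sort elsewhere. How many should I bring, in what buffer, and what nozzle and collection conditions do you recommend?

Please bring about 10 million cells, and book 90 minutes on the 100 µm nozzle at roughly 20 psi, using a sorter with a 561 nm laser. A moderate gate will capture perhaps 10 to 15% of the total, so expect around 0.5 to 1 million cells after losses. Also bring half a million untransduced U2OS to set the negative gate, and tell us the vector and biosafety level when booking.

Harvest at about 70% confluence, just before your slot, using Accutase or TrypLE. Resuspend at 3 to 5 million per ml in calcium- and magnesium-free PBS with 1% BSA, 25 mM HEPES and 1 to 2 mM EDTA. Pass the cells through a 35 to 40 µm strainer immediately before sorting and keep them on ice. If the clumps are stringy, treat with 50 to 100 µg/ml DNase I in magnesium-containing buffer for 10 minutes before washing into sort buffer, since EDTA inhibits the enzyme.

We'll gate live singlets using DAPI, run at a low flow rate in purity mode, and exclude the dimmest positives and the brightest 20 to 30%. The sorter can't reliably distinguish aggregates, so I'd collect two adjacent windows, lower and middle, and choose between them by microscopy.

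For collection, bring serum-coated 15 ml tubes containing 3 ml of medium with 20% FBS and HEPES. Spin at 200 g for five minutes and plate promptly, at about 200,000 to 300,000 cells per well of a six-well plate, because sparse cultures recover badly. Include penicillin and streptomycin, change the medium next morning, and withhold selection for a few days. If your previous sort already used a 100 µm nozzle, ask for the 130 µm instead and allow extra time.

Keep an unsorted flask as insurance. Before freezing early stocks, test for mycoplasma and pick the pool with diffuse cytosolic Parkin that moves to mitochondria after one to two hours of 10 µM CCCP.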